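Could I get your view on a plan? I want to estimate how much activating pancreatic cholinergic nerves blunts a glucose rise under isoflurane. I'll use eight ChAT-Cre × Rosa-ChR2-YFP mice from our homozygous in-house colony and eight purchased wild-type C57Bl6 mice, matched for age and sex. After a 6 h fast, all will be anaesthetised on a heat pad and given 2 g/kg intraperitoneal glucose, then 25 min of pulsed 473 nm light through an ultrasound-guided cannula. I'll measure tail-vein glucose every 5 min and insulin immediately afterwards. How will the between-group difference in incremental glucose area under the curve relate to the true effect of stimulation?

It will give you the stimulation effect plus whatever difference the two stocks already have, so it could overstate, understate or even mask the true effect.

Anaesthesia, cannula and light are shared, which is good. But would these mice handle glucose alike with the laser off? I wouldn't assume so. A homozygous in-house colony differs from purchased animals in genetic background, diet and microbiota. Even C57BL/6 substrains differ in insulin secretion and glucose tolerance, and some ChAT-Cre lines alter cholinergic function themselves. Those differences could easily be as large as the effect you're after. Using incremental area removes the fasting offset, but it leaves differences in how the glucose load is cleared, and your insulin measurement has the same problem.

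I'd make the main comparison within your colony, randomising ChAT-Cre × ChR2 mice to light or to cannulation without light. If recovery is feasible, test each mouse both ways, about a week apart in balanced order. The wild types could then check for effects of light alone, tested with and without it.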